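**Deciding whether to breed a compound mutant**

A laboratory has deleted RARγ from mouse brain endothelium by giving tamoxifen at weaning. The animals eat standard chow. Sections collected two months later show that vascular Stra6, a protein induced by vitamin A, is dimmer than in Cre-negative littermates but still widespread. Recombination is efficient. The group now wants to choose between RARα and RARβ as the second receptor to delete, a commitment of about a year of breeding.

Before ordering either line, repeat the single knockout with vitamin A withheld until the receptor is gone, and then measure how much Stra6 refeeding induces. Chow switched Stra6 on long before these mice received tamoxifen. Expression established that early can outlast the receptor by weeks and look just like compensation, so there may be no second receptor to find. A longer wait is an unreliable cure.

1. Put pregnant dams on vitamin A-free food at embryonic day 14 and keep them on it through nursing. Liver stores may defeat a later start.
2. Wean onto the same food at three weeks, monitoring growth and health.
3. At four weeks, give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally daily for three days.
4. At five weeks, supply a matched diet containing 14,000 IU/kg vitamin A. This restores the control signal against which loss is judged. Leave some mice of each genotype depleted.
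5. At six weeks, perfuse about six or seven mice per group and collect brains with the brainstem attached.
6. In the rostral medial accumbens shell and posterior ventral cochlear nucleus, measure the percentage of CD31-positive vessel length that is Stra6-positive. Score strong and weak staining separately, since pooling them can hide the difference.

Check that depleted vessels stain little and that refed controls match continuously supplemented mice. Meninges and choroid plexus should stain on either diet. For each genotype, induction is the refed signal minus the depleted signal, and

dependence = 1 − (knockout induction / control induction).

A value near one leaves little induction for a second receptor to explain. Substantial knockout induction, with deletion verified, gives a reason to begin the cross. The evidence for this schedule is limited to immunostaining, so keep the diet checks. It also tests only induction, and established expression might be maintained differently.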